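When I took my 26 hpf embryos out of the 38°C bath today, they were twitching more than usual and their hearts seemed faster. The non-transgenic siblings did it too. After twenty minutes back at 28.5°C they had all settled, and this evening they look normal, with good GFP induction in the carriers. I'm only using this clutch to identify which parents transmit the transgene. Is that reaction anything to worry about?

No, that's a normal response to the warmth. Heart rate and spontaneous movement in zebrafish embryos are temperature sensitive, and at 26 hpf they are already coiling on their own. The siblings doing it too shows it isn't the transgene, and the quick recovery suggests the heat shock was well tolerated.

Go ahead and score the clutch while the GFP is bright, noting the fraction positive for each pair. In an outcross, about half suggests a single insertion in a heterozygous parent, while mosaic founders often give far fewer.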